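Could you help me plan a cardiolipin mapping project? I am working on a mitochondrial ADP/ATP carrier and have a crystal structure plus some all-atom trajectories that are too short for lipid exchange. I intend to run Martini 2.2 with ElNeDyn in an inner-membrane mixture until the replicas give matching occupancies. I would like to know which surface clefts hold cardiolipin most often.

Run a pilot of a few microseconds and examine the side chains first. The network preserves the backbone, but an inward-facing residue can swing out and reshape a cleft in every replica. This is documented for cholesterol at one position in another family, so its relevance to your carrier needs checking.

Map your crystal structure to beads. For each bulky residue in or near a cleft, track the distance x from its tip bead to a core backbone bead. Look for residues that settle into lipid although the crystal and all-atom runs keep them inward.

Restrain only those, using V = ½k(x − x₀)², with x₀ from the mapped structure. Begin at k ≈ RT/σ², where σ is the all-atom standard deviation, and adjust it to match orientation, never occupancy. Restart from the native geometry and leave the restraint on through equilibration and the whole production run.

Finally, verify x, report cardiolipin occupancy both ways, and check that distant clefts hardly change. If nothing flips, your original plan stands.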